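In RT-QuIC of dewaxed, formalin-fixed, paraffin-embedded (FFPE) human brain, some prion-negative samples give signals at 10⁻² to 10⁻³ tissue that overlap with true cases, usually in a single well. The groups separate better at 10⁻⁴. This happens in at least one assay using archived autopsy cortex and truncated hamster PrP. The usual worry with concentrated homogenate is inhibition, as with frozen brain, but FFPE cases still amplify at these concentrations. Taking that as permission to load more tissue and trust every signal risks false positives.

The cause is unproven. Random substrate aggregation is one possibility, and trace prion carry-over during processing or sectioning is another. Random reactions may fade on repetition, but false positives from microtome carry-over can recur, so rerunning the same homogenate cannot exclude contamination. By default, deface each block with a new blade and sample it with another new blade. Recut suspect samples in the same way. Exclude carry-over before choosing a dilution and threshold, since unnecessary dilution can miss weak cases.

Then titrate known positives and dozens of negatives, matched for formic acid treatment, from 10⁻² to 10⁻⁸. Make calls at the one dilution that best separates them, starting with 10⁻⁴ tissue. For this, dilute a 10% homogenate 1:1,000 in PBS with 0.1% SDS and 1× N-2, and add 2 µL to 98 µL of reaction mix. This dilution detects most sporadic CJD across several subtypes, but misses some prion cases that react when more concentrated. Confirm reactivity confined to 10⁻² or 10⁻³ by another method unless you have validated that dilution.

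Occasional negatives still react in one well at 10⁻⁴. A workable rule calls a sample positive when at least two of four wells rise and its mean maximum fluorescence exceeds the negatives' mean plus five standard deviations at the same dilution. If only one rises, run four more and judge all eight. A weak case can still average below the threshold, so recut any sample that reacts again.

Cleanly cut negatives stay negative at 10⁻² in at least one assay using full-length hamster PrP, and reactions in negatives are reportedly rare in fixed deer brainstem. Choose the dilution afresh for other substrates, species or tissues.

Before loading more tissue, run several cleanly cut negatives in four wells each at 10⁻², 10⁻³ and 10⁻⁴, beside a weak positive. Include unseeded wells, which must stay flat. If concentrated negatives react, keep the dilution that best separates the groups. If they stay flat and the positive amplifies, consider more concentrated loading to catch weak cases. Either way, confirm your dilution and threshold on independent positives and dozens of matched negatives before calling unknowns.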